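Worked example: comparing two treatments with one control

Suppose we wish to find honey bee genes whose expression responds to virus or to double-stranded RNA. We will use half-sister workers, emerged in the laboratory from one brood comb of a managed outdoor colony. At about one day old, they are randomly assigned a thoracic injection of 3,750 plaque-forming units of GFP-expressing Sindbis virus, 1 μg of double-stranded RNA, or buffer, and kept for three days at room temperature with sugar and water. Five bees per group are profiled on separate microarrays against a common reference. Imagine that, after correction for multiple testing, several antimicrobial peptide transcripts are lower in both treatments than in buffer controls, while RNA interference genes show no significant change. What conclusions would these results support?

Each array measures one bee's transcript levels relative to the common reference, which cancels when groups are compared. Buffer controls undergo the same wounding, caging and diet as the treated bees, so differences from them estimate the effect of the injected material.

We might wonder whether infections acquired in the outdoor colony could be responsible. To create this pattern, they would have to be concentrated in the controls, or similarly in both treatment groups. These bees came from one comb, emerged in the laboratory with little exposure to other adults, and were assigned at random. Any infection carried from the brood is therefore unrelated to treatment, and would mainly add variation among bees, which the statistical test takes into account. To conceal a strong response, it would need to be heavy in many of the bees, and nothing here suggests that. The comparison stands.

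The first conclusion is that both Sindbis virus and double-stranded RNA lower the abundance of several antimicrobial peptide transcripts at three days, relative to buffer injection. Because wounding can itself induce these genes, the decrease could represent either repression or a weaker or shorter wound response.

Second, double-stranded RNA is sufficient to produce this change without the injected virus. Sindbis makes double-stranded RNA as it replicates, so the overlap is consistent with a shared response to that molecule, although it does not establish a common pathway.

Third, there is no evidence that either treatment alters transcription of RNA interference genes at this time. Five bees per group can miss modest changes, and existing Dicer and Argonaute proteins can work without any increase in their transcripts, so the pathway may still be active.

Together, the results support overlapping responses to virus and double-stranded RNA, marked by lower antimicrobial peptide expression and no detectable induction of RNA interference genes on day three.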